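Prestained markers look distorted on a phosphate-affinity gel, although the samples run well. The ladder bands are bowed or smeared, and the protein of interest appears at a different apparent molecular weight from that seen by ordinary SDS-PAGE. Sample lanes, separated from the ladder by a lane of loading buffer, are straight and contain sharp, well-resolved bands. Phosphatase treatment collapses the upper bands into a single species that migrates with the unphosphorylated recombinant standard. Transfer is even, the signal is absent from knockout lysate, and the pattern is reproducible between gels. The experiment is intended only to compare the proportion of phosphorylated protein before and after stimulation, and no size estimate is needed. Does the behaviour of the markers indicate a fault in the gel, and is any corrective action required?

No, the gel is working properly, and no corrective action is required. Prestained markers commonly bow or smear on phosphate-affinity gels such as Phos-tag, largely because many ladders contain EDTA, which strips the metal from the phosphate-binding ligand. Your spacer lane is keeping that disturbance away from the samples.

The change in apparent molecular weight is also expected. Even unphosphorylated proteins can migrate differently in these gels, so the ladder is not a reliable guide to size. The meaningful references are your recombinant standard and phosphatase-treated sample, which together identify the unphosphorylated band and show that the upper bands are phosphorylated.

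You can go ahead with the comparison:

- Use an exposure in which no band is saturated, since saturation distorts the proportions.
- Subtract local background, then divide the summed signal of the shifted bands by the total of the shifted and unshifted bands in that lane. This ratio needs no loading control.
- Compare unstimulated and stimulated samples on the same gel, and report the fractions from at least three independent stimulations.

On future gels, you can keep the ladder and spacer as they are for orientation and a quick check of transfer. For the figure, label the bands as phosphorylated and unphosphorylated in place of molecular weights, and include the phosphatase lane so that readers can see how you assigned them.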